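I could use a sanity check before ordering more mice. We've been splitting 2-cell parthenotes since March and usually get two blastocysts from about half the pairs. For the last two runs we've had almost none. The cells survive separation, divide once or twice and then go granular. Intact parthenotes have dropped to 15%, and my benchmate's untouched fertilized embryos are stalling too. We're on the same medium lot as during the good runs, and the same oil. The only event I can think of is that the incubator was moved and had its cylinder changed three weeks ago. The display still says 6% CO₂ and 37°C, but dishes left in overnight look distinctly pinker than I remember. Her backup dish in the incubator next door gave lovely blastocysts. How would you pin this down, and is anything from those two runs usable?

Hold off on the mice, because the incubator is almost certainly the problem, most likely through low CO₂. Pinker medium means higher pH, untouched fertilized embryos are failing too, and the dish next door did well. The display can read 6% even when the sensor has drifted after a move.

Move any live embryos next door now. Then leave matching dishes of medium in both incubators overnight and compare colour or pH immediately on removal, expecting about 7.2 to 7.4. Better still, borrow a CO₂ analyser and measure the chamber after a few hours with the door shut. If it reads low, confirm that the new cylinder is pure CO₂ rather than a premix, that its valve is open and the regulator is at the specified pressure, and that the tubing isn't kinked or leaking. Check the door seal, then recalibrate against the independent reading.

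Look at the water pan before calibrating, as it may have been emptied for the move. Low humidity throws off thermal conductivity CO₂ sensors and concentrates your drops. Leave a calibrated thermometer in water on the shelf overnight too. If gas, pH and temperature all check out, suspect fumes from cleaning or the new location, so air the chamber, replace the filters and try another cylinder.

Before trusting it again, divide 30 to 40 spare or thawed zygotes between the two incubators and look for about 80% blastocysts in both. You can order mice as soon as you have space next door or that test passes.

I wouldn't use those two runs for developmental rates, cell counts or expression, even from the survivors, which were stressed and selected. Exclude both whole runs, documenting the failed controls, and review anything else cultured since the move. Activation scores from before the embryos entered that incubator and immediate survival after splitting are still useful technical records, and your results from before the move stand.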